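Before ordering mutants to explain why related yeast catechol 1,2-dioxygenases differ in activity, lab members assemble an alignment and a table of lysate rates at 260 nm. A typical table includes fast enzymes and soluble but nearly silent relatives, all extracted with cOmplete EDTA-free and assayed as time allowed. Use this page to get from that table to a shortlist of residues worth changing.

1. Put the shortlist on hold and label low rates inconclusive. The protease inhibitor cocktail can hide upward of nine tenths of an enzyme's activity, so you could be trying to repair a healthy protein. Only one yeast enzyme underlies these cautions, which is why you must test your own.

2. Regrow each weak clone and divide its pellet between cold pH 7.5 buffers with and without cocktail. This is the decisive comparison. Exclude EDTA, another inhibitor. Do not just desalt existing extracts, as reversibility is untested.

3. Take extracts directly to the spectrophotometer. A day's refrigeration may halve their activity and freezing may erase it, making scheduling look like a sequence effect.

4. Measure at 260 nm and 20-25°C in 50 mM Tris-HCl, pH 7.5, containing 0.5 mM catechol. Include empty vector for background and a proven enzyme to check reagents. A fast relative cannot vouch for the buffer, since sensitivities may differ.

5. Convert slopes after removing the empty-vector rate: U/mL = (absorbance change per minute × assay mL) / (16.8 × path length in cm × sample mL). Allow for expression differences when comparing clones.

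6. Spike cocktail into part of the clean extract at its former strength and contact time. If the recovered activity falls again, interference is confirmed. Move that clone into the functional group and revisit every older negative.

7. Where gels show proteolysis, try inhibitors individually by the same comparison, or proceed quickly to metal-affinity purification. Desalt, because nickel can inhibit, and hold the protein at 4°C. Keep zinc and polyethylene glycols away too.

8. For clones still silent, examine iron loading, tag position and substrate range. Turning over hydroxyquinol does not prove a changed function, as catechol dioxygenases can do so too.

9. Rebuild the whole table from fresh, cocktail-free measurements. Choose residues only from differences that persist, since the others probably reflect handling.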